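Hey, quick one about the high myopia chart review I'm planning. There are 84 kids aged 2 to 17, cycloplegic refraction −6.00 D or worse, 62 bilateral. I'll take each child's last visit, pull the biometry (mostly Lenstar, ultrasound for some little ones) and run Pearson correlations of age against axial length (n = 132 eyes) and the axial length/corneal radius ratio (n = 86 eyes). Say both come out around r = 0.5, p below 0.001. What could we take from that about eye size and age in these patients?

Let's first allow for fellow eyes resembling each other. At worst they are duplicates, leaving us at least 70 children for axial length and 43 for the ratio. With 43, r = 0.5 still gives t of about 3.7 and p just under 0.001. Pairing overstates our precision, but it wouldn't explain away either trend.

Next we ask what the measurement does to the eye. A contact ultrasound probe can indent the cornea, shortening readings in the youngest children by roughly 0.1–0.3 mm. That favours our trend, but assuming an axial length standard deviation of roughly 1.5 mm, our correlation implies about 2–3 mm across these ages. The device could contribute only a small part.

So we can take it that older children in this highly myopic group have longer eyes, both absolutely and relative to corneal radius, with age accounting for about a quarter of the variance. The two measures share axial length, so they aren't independent confirmations. We'd report slopes with confidence intervals clustered by child. The pattern fits continued elongation, though with one visit each it describes differences between patients, and individual growth rates would need serial measurements.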